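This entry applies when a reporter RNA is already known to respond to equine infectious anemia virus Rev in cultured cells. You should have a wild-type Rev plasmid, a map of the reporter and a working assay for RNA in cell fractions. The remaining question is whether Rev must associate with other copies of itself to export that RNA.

1. **Use a mutant that gets into the nucleus.** This choice matters most. Unmodified L95D loses both self-association and nuclear localization, making even tolerant transcripts appear dependent. Align your sequence to locate the residue, then build one of the following.

   - To ask whether multimerization is dispensable, use full-length L95D with an SV40 nuclear localization signal (NLS) immediately before the stop codon. Its multimerization defect is severe, but incomplete nuclear recovery makes small losses inconclusive.
   - To assign a defect more cleanly, use E109K. It localizes normally, though its remaining self-association may conceal dependence. The replacement must be lysine, because other residues may do little or nothing.

2. **Record the exported length, counting retained introns.** Longer RNAs tend to need multimerization more. The transition can lie at several thousand nucleotides with the env-region element and around a thousand or below with the gag-region element, so apply no fixed threshold.

3. **Confirm the mutant's behavior in your cell line.** Use immunofluorescence for location, and proximity ligation or co-immunoprecipitation with two tags for self-association. Where resources allow, wild-type Rev bearing the same NLS controls for the addition.

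4. **Bracket the reporter with short and long Rev-dependent transcripts.** The short one should remain active and the long one should be impaired. Losing both points to a generally defective protein.

5. **Run a Rev dose series with wild-type and no-Rev controls.** Quantify cytoplasmic, nuclear and total RNA for each transcript, because loss of unexported RNA can flatter ratios. Dependence is supported when the reporter suffers clearly more than the short control.

6. **Restrict the conclusion to that transcript.** To examine length, extend it without changing its protein product or its single functional response element. Added sequence may also add inhibitory elements, and retained export does not prove that Rev works as a monomer. Support comes from only two mutants, mostly overexpressed. Luciferase reporters and other Rev proteins are untested, so establish steps 3 and 4 before trusting either.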